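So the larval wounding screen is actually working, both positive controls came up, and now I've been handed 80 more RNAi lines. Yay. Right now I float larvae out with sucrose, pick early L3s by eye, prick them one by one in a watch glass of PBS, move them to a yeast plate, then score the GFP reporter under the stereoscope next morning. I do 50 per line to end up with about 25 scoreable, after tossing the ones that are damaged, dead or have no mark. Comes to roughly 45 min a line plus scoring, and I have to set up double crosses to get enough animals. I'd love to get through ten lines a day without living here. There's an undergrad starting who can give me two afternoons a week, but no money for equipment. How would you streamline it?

I'd screen with fewer larvae and retest the hits. Prick 20 to 25 per line for 10 to 12 scoreable, which should catch strong effects and let you drop the double crosses. Check first that random sets of ten from your existing data still pick out both positive controls.

- Stage by timed lays of four to six hours, keeping density similar, so that nearly everything you float out is the right age.
- Prick in small batches under 50 µL of mineral oil on stacked parafilm. In PBS, gut and fat body often burst through the wound, which may explain your damaged larvae, and oil helps keep them in. Leave each batch in the oil on ice for ten minutes while you prick the next, then move it to the yeast plate.
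- Give the undergrad the crosses, plates, labelling and floating. Keep the pricking yourself so that wounds stay consistent.
- Score on a blinded 0 to 3 scale, with a negative and a positive control daily.

At perhaps 15 to 20 minutes a line, ten lines plus controls is three to four hours before scoring, and the first pass takes eight pricking days. The gain from oil is uncertain, so compare yield and reporter signal against PBS on your controls first. Repeat hits and borderline lines at full size from fresh crosses.

Driver virgins will probably become the bottleneck, so expand that stock now and stagger the crosses in sets of ten.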